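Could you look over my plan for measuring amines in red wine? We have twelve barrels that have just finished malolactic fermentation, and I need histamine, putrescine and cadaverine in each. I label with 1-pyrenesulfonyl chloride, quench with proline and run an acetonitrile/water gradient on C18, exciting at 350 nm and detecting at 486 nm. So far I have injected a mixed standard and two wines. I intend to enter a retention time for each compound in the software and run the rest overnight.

Hold the overnight run, because one retention window may capture only part of your histamine. Even when labelling is complete, it can give three widely spaced peaks, apparently isomers, each carrying two pyrenes. Putrescine and cadaverine give one apiece.

First, inject each amine separately at several concentrations and compare the entire gradient with a reagent blank. Accept every histamine peak that grows with concentration and shows excimer emission, the band near 486 nm from paired pyrenes. If you have LC-MS, look for m/z 640. The evidence for three peaks is limited, so trust your own count.

Next, look immediately after cadaverine, where the last histamine peak is likely to fall. Adjust the gradient until their resolution reaches 1.5, or some histamine may be reported as cadaverine.

Then have the software add all confirmed histamine areas, for standards and wines alike. Using just one loses signal and introduces bias if the proportions shift.

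Finally, compare slopes in spiked wine and pure standards. If they differ, use standard addition, and check recovery with separate spikes.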